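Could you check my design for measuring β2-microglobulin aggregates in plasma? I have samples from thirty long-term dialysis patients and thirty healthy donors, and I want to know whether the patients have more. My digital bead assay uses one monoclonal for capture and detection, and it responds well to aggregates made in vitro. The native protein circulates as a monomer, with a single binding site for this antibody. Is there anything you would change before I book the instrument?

Keep your design. Using one antibody twice causes trouble when the healthy protein forms dimers or tetramers, as p53 does, because those repeat the epitope and can raise control readings. That calls for trying a detector specific to the unfolded protein. Your native protein has just one site, which capture occupies, so detection requires an assembly of several copies.

Run patients and donors together with blanks and your aggregate positive control. Include monomer at the highest concentration expected in dialysis plasma to check nonspecific background, and then compare the groups as planned.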